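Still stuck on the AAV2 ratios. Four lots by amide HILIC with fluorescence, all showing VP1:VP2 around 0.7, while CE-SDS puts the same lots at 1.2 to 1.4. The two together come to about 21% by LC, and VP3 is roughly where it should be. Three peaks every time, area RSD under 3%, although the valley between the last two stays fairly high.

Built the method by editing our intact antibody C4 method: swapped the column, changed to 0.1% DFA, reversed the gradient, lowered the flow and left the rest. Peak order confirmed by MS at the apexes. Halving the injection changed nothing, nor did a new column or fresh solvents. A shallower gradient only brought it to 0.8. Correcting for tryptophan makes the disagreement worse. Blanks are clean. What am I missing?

My bet is the column temperature, since antibody C4 methods often run near 80 °C and this separation works better near 25 °C. Heat weakens HILIC retention and makes AAV2's VP1 and VP2 overlap, which can reverse their ranking despite three peaks and tight replicates. Your sum looks right and the valley is high, suggesting that about a quarter of VP1 is being counted as VP2.

Run one lot at 60, 45 and 25 °C, allowing for later elution as you cool. With overlap, VP1 should rise and VP2 fall while their sum barely changes. The optimum may vary by column, so keep the temperature that deepens the valley most without losing total area or adding carryover.

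Meanwhile, deconvolute your existing MS data in slices across the valley and last peak, since apex spectra can miss overlap. Intact or phosphorylated VP1 there means coelution. Truncated VP1 is less likely and means cleavage, in which case also minimise time in acid before injection.

If cooling doesn't help, try 0.1% TFA for sharper peaks, and report CE-SDS ratios until they resolve.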